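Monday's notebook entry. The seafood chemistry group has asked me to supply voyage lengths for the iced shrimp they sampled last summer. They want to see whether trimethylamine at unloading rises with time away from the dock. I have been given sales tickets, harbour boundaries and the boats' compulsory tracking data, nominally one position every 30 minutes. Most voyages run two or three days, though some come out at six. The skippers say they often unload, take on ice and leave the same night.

Those same-night turnarounds catch my eye, because a few silent hours could hide one completely. Compulsory units still go quiet in port, so a six-day voyage might be two, making fresh shrimp look old. Merely marking it doubtful gives the chemists no usable time.

I'll map the gaps and remove impossible jumps. If gaps cluster near harbours, I'll draw each a zone clear of fishing and passing traffic, then test for stops by subtracting the round trip from the gap. A boat lost 3 nautical miles out and found 5 miles out needs one hour at 8 knots, so a six-hour silence leaves five spare. If it was inbound before and outbound after, I'll split there. Thresholds need tuning per harbour on known voyages, and a matching ticket from a reachable harbour will corroborate the stop.

With a small zone, that boat docked about 23 minutes after vanishing and sailed about 38 minutes before reappearing. For large zones I'll add mean dock-to-boundary times from complete tracks, by harbour and direction. Splitting mid-gap would count dock time as sea time.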